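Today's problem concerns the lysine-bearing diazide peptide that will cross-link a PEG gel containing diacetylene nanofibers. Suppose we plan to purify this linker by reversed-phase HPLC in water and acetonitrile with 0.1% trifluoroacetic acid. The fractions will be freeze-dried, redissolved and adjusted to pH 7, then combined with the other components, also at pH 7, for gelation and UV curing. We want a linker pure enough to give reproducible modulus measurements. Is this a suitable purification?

Think about when acidity matters for these materials. It matters when the diacetylene fibers are being irradiated. We know of a glutamate-bearing amphiphile that reacts less at pH 5 than at pH 7, and its cured PEG composites have about half the stiffness. So you would be right to question someone who acidified the mixture just before putting it under the lamp.

Now follow the acid in our plan. It meets only the linker, which has no diacetylene. That linker is dried and brought to pH 7 before it meets the fibers, and the other ingredients are at pH 7 too. The cure takes place at neutrality, so the usual purification is entirely suitable.

Here is how you do it. First, dissolve the crude peptide in the starting mobile phase and filter it. Run a small analytical injection on a C18 column to find where the product elutes. Next, load the preparative column and run a shallow acetonitrile gradient through that region, watching the peptide bond absorbance near 214 nm. Keep the trifluoroacetic acid in both solvents, because it helps a lysine-bearing peptide give sharp peaks.

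Collect narrow fractions. Confirm their identity by mass spectrometry and their purity by analytical HPLC, and pool only the clean ones. Pay particular attention here, since a shortened peptide with just one azide caps a PEG arm without forming a cross-link.

Then freeze-dry the pool. Allow for counterions and water when you work out the peptide content, so that your azide concentration is right. Redissolve the powder, adjust it to pH 7 as planned, and make it up to volume. Finally, mix, let the network form, and measure the modulus on either side of the UV exposure. We will keep the acidic mobile phase and purify the linker exactly as proposed.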